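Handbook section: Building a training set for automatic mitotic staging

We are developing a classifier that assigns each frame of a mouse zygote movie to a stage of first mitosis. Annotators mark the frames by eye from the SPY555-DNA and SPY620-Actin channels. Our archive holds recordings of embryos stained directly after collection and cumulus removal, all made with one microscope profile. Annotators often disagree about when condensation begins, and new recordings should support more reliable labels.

The first instinct is to increase illumination until annotators can see more. That risks altering mitosis and training the classifier on disturbed divisions. Improve the staining first.

1. **Remove the zona pellucida before adding dye.** This reportedly gives much stronger labeling, although the probes seem small enough to pass freely. Use acid Tyrode's under constant observation, stopping when the zona is gone.
2. **Pass the embryos through several KSOM drops right away.** Lingering acid harms them, and they are now sticky and delicate.
3. **Load the probes for 1.5 hours at 37°C in humidified 5% CO₂.** Use KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin. Oil reportedly makes loading less consistent, so add it only after mounting in 1:1,500 of each.
4. **Build a new profile on zona-free zygotes.** The archive profile could saturate condensed chromosomes, erasing the detail annotators need.
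5. **Validate before collecting in bulk.** The gain is known only qualitatively, from one source. Compare intact siblings at the same unsaturated settings, and check division against unstained embryos with and without zonae.
6. **Record each movie's preparation.** Otherwise, brightness differences from the archive could be mistaken for biology.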